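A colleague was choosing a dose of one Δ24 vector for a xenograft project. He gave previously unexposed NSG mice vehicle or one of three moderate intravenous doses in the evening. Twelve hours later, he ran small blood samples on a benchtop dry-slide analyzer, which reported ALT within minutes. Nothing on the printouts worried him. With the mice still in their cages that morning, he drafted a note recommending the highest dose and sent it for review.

A next-morning ALT check is a common way to clear a dose, but it comes too soon to detect injury linked to viral gene expression in the liver. That injury can become severe enough to require euthanasia by two days, whichever analyzer is used. The 12-hour sample addresses a different event, the early enzyme rise that accompanies capsid-associated Kupffer cell death.

He should hold the recommendation and bleed every group again at 48–72 hours, within approved blood volumes. Meanwhile, he should follow weight and clinical signs against preset humane endpoints. Both samples need AST and LDH as well as ALT, because ALT alone can hide early differences. At each time, he should compare doses with vehicle using one-way ANOVA and Dunnett's test, and list particle doses beside infectious units.

Some Δ24 vectors produce only an early rise in BALB/c mice, but that evidence is thin and laboratories disagree about late injury. He can check his own vector in NSG mice with a pilot covering 6, 12, 24, 48 and 72 hours.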